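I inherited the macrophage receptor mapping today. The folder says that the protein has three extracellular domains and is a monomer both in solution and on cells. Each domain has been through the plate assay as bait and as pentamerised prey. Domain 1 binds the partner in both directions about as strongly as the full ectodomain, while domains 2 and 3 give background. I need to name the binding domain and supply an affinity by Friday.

Do those two negatives need chasing? They would worry me if the fragments came from a homodimer, where splitting can disrupt pairing and a domain that looks dead on plates may still bind on a sensor chip. This receptor is a monomer, so there was no dimer to lose, and domain 1 already accounts for the signal.

I'll confirm the hit as usual by surface plasmon resonance, running freshly gel-filtered monomeric partner over domain 1 and the full ectodomain. If the affinities agree, I'll report domain 1 as the main site with its KD.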